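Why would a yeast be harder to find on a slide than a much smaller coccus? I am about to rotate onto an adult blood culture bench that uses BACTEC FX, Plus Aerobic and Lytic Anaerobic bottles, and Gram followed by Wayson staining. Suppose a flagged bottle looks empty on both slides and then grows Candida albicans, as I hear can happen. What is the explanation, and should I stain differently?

The effect is real, but its cause has not been established. In that system, C. albicans gets past both stains at least once in ten times, compared with roughly once in a hundred or less for Staphylococcus aureus. Wayson picks up only a fifth of the yeasts that Gram staining misses. So although staphylococci lead among ordinary positives, yeasts account for about half the isolates from bottles with two empty slides.

One possibility is that the drop you sample holds too few cells. Whatever the reason, it does not apply to yeasts generally, since C. glabrata and C. parapsilosis are rarely missed.

Before changing stains, sort a year or more of your laboratory's isolates by species into those seen on Gram, those seen only on Wayson and those seen on neither. Count patient episodes too. If C. albicans is over-represented among the misses across patients, acridine orange is the first thing to try. It needs a fluorescence microscope and may reveal more yeasts.

From your first shift, keep candidemia under consideration after two empty slides, plate the broth and reload the bottle.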